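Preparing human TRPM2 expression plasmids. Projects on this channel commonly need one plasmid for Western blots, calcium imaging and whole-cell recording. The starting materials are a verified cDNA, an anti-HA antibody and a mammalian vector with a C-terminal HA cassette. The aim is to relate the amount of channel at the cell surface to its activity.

1. Count the cassette's repeats before cloning. Reading through three HA copies almost eliminates H2O2 responses and greatly weakens ADP-ribose currents, although the channel still reaches the surface.
2. Replace the native stop with a short, in-frame junction to the first repeat, so that the epitope is translated.
3. Place a stop codon immediately after that repeat. This is the decisive step, because a single copy preserves most function. Sequence the clone to verify that the other repeats lie downstream.
4. Compare Fura-2 responses to 10 mM H2O2 in tagged, untagged and mock-transfected cells, since complete equivalence to wild type is unproven.
5. Patch the same groups with 0.2 and 0.6 mM ADP-ribose. Match pipette calcium, which also affects gating, and divide peak current by capacitance to allow for cell size.
6. Verify detection after biotinylation, which is established only for the triple tag. If the band is faint, load more protein or optimize the blot, because extra repeats risk bringing the defect back.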